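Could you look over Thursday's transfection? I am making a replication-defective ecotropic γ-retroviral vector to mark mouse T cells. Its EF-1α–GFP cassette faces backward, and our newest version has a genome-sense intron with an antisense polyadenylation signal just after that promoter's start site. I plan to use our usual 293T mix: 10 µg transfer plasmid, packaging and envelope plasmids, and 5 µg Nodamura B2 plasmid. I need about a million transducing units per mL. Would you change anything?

Take the B2 plasmid out. It counters the response to double-stranded RNA, but your intron already prevents that RNA by ending the antisense transcript early. With nothing left to rescue, B2 can lower titer. The evidence is limited and the mechanism unproven, so before restoring it, compare at least three paired preparations, balancing DNA with empty plasmid.

If yield stays poor, look for splice sites flanking the packaging signal, which could cause missplicing. Should you switch to VSV-G, also suspect spliced progeny entering the producers and regenerating double-stranded RNA.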